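Read hastily, a wide clear zone around an antibiotic disc means that the drug will work. For Staphylococcus pettenkoferi it may not. The cutoff serves the whole genus, and resistant isolates can exceed it, probably because this species normally gives very wide zones.

Similarly, coated beads that stay dispersed in short-chain polymer may seem impossible to clump. But doses scaled from long chains are far too low, possibly because small coils enter the coating. Both judgements use a yardstick made for something else.

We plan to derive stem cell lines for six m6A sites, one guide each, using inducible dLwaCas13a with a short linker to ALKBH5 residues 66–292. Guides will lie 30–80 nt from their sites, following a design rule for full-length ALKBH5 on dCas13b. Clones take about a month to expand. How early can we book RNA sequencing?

Match the parts before setting a date:

- **Yardstick:** the cutoff, the dose formula, the guide offset.
- **Made for:** other staphylococci, long chains, a far-reaching editor.
- **Applied to:** an unusual species, short chains, an isolated domain that may bind RNA weakly.

The offset overestimates reach, so the month would probably yield six unedited lines.

Schedule a redesign first. This fusion needs spacers covering the adenosine, notwithstanding ALKBH5's single-strand preference. A 3-nt gap can fail, although that boundary comes from one site. For each target, pilot two or three unique, overlapping 28-nt windows, including −14 to +13. Induce for 24 hours and assay each site by SELECT. Book sequencing about a month after choosing guides that demonstrably demethylate.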